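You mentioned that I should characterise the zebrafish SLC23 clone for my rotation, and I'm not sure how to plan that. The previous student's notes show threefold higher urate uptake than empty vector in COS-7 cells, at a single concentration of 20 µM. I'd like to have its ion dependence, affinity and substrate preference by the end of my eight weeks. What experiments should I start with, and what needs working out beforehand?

Start by reproducing the threefold signal and finding the linear uptake period, because everything else depends on those. Sequence the clone and order radiolabel now.

1. In weeks 1 and 2, assay 20 µM urate for 1 to 30 minutes in 24-well plates, 48 hours after transfection. Always use triplicates, normalise to protein and subtract matched empty vector wells. Compare uptake at 28°C and 37°C, since this is a fish protein.

2. In week 3, replace sodium with NMDG, then chloride with gluconate, and compare pH 6.5, 7.4, 8.0 and 10 (20 mM CAPS for pH 10, with sodium matched). Sodium dependence is likeliest for this family, so dissolve urate in dilute KOH to keep sodium out.

3. In weeks 4 and 5, measure initial rates at eight concentrations from 5 to 1,000 µM and fit Km. Make urate fresh, checking pH and solubility at the top. Saturation may need more than dissolves at pH 7.4. Mammalian SVCT1 (SLC23A1) tolerates five minutes at pH 10, though your clone may not. If week 3 uptake is similar at pH 7.4 and 10 and cells stay intact, you can run the series to 1.5 mM at pH 10. Report those constants as pH 10 values, since both could shift.

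4. In weeks 6 and 7, screen ascorbate, xanthine, hypoxanthine, adenine, uracil and thymine as competitors at 100 and 500 µM, at pH 7.4 with urate below its Km. Prepare ascorbate immediately before use. Inhibition does not prove transport, so test the best hit in labelled form.

Keep week 8 for reaching three independent transfections per result. If the signal stays below about threefold, optimise transfection or try HEK293 cells, and run the competitor screen early, since a better substrate could make the kinetics much easier.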